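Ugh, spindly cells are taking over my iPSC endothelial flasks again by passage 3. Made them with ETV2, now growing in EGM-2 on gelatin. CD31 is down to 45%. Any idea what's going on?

Most likely a few cells that never fully converted are outgrowing your endothelium. Some endothelial cells may also be drifting mesenchymal, which TGF-beta signaling, serum and sparse plating all encourage. I'd tackle both by purifying early and changing the expansion conditions.

On the next batch, select with CD31 or CD144 beads at the end of induction, aiming for over 95% purity. Add 10 µM SB431542 to the EGM-2 and supplement VEGF to 25 to 50 ng/mL, since the kit supplies little. Plate at about 20,000 cells/cm², preferably on fibronectin or collagen IV, and split no harder than 1:3 as they reach confluence.

To tell the causes apart, stain a well for VE-cadherin and SM22 or PDGFR-beta. Tight endothelial islands surrounded by separate spindly cells suggest overgrowth, while cells carrying both markers with fraying junctions suggest transition. Check your starting purity too. If it was below about 80%, work on ETV2 delivery, or add two days of CHIR at around 6 µM beforehand if you don't already. If you induce iPSCs directly with dox, a nearly confluent start in plain, insulin-free DMEM/F12 may leave fewer unconverted cells. That doesn't hold in every lab, so compare day 3 purity against your usual medium. If a very pure population still drifts with SB431542, try extending ETV2 expression by a few days.

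At 45%, the current flasks are worth one bead selection, with a second column pass and dense replating, though I'd start a fresh batch alongside. These cells often fade after four or five passages anyway, so freeze plenty at passage 1 and run experiments from early thaws.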